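When does a high score mean what its name says? Psychologists score how well people learn to ignore a place on a screen where distractions often appear. Easily distracted people have more to overcome, so they tend to score higher, and their distractibility passes for a talent for learning.

Microbiologists judge surfactant activity by the ring that a colony makes on an oil-sprayed plate. The widest ring needn't belong to the strain with the strongest extract, probably because soluble molecules travel further. Both measures give credit for an incidental advantage.

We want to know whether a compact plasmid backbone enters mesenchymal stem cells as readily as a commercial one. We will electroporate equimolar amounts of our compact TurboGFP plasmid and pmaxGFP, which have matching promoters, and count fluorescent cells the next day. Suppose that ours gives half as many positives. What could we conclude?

The count reflects visibility as well as entry, and the two groups carry different labels. With equal delivery, a more visible label lifts more cells above background. Like distractibility or solubility, reporter brightness could thus be mistaken for the property of interest, and we would wrongly report a barrier to uptake.

As it happens, exchanging pmaxGFP's reporter for the closely related, nonaggregating TurboGFP lowers both brightness and percent positive. We could conclude only that fewer cells were detectably green. To learn more:

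1. Put the identical TurboGFP insert, with the same translation start context, into both backbones.
2. Repeat on separate days alongside the original pmaxGFP, recording intensity as well as percentage.
3. If the matched pair agree and both trail pmaxGFP, attribute the gap to the reporter.
4. If ours still lags, measure plasmid in isolated nuclei by qPCR before claiming poorer delivery.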